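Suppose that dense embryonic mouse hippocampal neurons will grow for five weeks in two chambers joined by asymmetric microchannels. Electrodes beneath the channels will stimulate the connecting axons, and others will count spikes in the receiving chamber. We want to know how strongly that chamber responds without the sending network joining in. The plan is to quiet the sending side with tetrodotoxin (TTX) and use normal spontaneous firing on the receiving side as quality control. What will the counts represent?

Start with a simplified model of the spike count in a window of length T:

N = rT + aD + U.

Here r is the spontaneous rate, a is the fraction of connecting axons still excitable, D is the response they produce, including recurrent activity, and U is extra drive from the sending network.

1. Measuring D requires removing U while keeping a near one.
2. Upstream TTX leaves r normal, yet removes roughly nine in ten responses in cultures around three months old, despite counterflow.
3. Assume that TTX enters the channels, which is likely but unproven. Then a falls, and checking r cannot reveal it.
4. The glutamate antagonists CPP and CNQX abolish upstream network responses while leaving axons excitable, so N − rT approximates D.

At three to seven weeks, downstream evoked spiking stays near baseline with these antagonists, although age and counting spikes rather than network responses could contribute to the contrast with TTX.

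Therefore, add 50 µM CPP plus CNQX upstream, hold the downstream fluid 2 mm higher, and compare spikes 10–300 ms after each pulse with baseline and sham-exchange counts.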